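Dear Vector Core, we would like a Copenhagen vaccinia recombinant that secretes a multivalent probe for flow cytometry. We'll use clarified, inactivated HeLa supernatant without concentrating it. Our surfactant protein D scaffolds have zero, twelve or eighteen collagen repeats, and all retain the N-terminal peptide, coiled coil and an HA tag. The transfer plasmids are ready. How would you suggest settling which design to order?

Clients often fear that the shortest scaffold won't oligomerise, but yours keeps the peptide and coiled coil that support assembly without collagen.

We would pay more attention to choosing a design before it exists in its production form. Any preview measures performance at the preview's own expression levels, and those may shift differently for each candidate later. Our quick preview is plasmid transfection of infected cells. Because you will use unconcentrated supernatant, a winner whose yield drops in the recombinant would leave you with dim staining, however well each molecule binds.

That drop can occur with collagen-containing versions of this scaffold. Even with cassette and cells unchanged, they can come first in the screen and then be clearly outperformed, as viruses, by a collagen-free fusion with a linker. We don't know the reason, or whether it extends beyond one fusion partner to your probe.

Please add versions with a flexible linker between the coiled coil and probe domain. We'll screen the set, and suggest ordering two viruses at once: the leading collagen design and the best collagen-free one, even if it ranks lower. We'll infect side by side with verified stocks at matched multiplicity, and send you supernatants harvested together. Titrate them and select on reproducible staining activity per volume, and we'll confirm that your choice replicates like the empty vector.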